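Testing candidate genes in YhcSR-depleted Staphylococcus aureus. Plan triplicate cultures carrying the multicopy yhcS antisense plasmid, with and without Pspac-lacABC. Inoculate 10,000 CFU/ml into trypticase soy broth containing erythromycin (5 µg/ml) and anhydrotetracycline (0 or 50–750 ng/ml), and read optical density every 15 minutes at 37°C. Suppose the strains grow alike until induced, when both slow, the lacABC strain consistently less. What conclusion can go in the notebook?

Optical density responds to light scattering, which mainly follows biomass. Clumping or altered cell size can shift it, but is unlikely to create a sustained difference in growth curves across inducer doses.

Extra lacABC might simply make cells grow faster. If so, the advantage should also appear without anhydrotetracycline, because that inducer controls the antisense and not Pspac. The uninduced strains grow alike, so a general benefit large enough to explain the result is unlikely. If lacABC did nothing to relieve the depletion, both strains should slow equally.

The remaining possibility is that the insert weakens the knockdown, for example by lowering plasmid copy number. Similar growth under erythromycin argues against gross instability, although it does not establish equal antisense output. Nothing here particularly suggests a difference, and measuring yhcS RNA in both induced strains would check it before a stronger mechanistic claim.

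The notebook can record that Pspac-lacABC partially relieves the growth defect caused by yhcS antisense induction, without improving uninduced growth. This is consistent with reduced lacABC expression contributing to the defect. It does not establish direct regulation, or that lacABC accounts for the essentiality of YhcSR.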